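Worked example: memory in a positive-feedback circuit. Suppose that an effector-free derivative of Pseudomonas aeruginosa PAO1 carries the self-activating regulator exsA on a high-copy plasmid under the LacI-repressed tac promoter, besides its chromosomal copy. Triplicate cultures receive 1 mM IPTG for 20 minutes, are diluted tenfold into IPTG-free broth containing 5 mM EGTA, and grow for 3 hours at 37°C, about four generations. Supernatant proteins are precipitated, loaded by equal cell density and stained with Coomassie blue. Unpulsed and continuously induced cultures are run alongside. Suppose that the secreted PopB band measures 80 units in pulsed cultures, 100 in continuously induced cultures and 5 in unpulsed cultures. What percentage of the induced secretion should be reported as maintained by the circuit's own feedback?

The tempting calculation is (80 − 5)/(100 − 5), or about 79%, but that measures feedback only if the external drive stops when the pulse ends. So I need to check what remains after the dilution.

I start with the IPTG. The cells are never washed, and diluting 1 mM tenfold leaves 100 µM. IPTG is not appreciably metabolised, and growth does not dilute it in the medium, so it stays for all three hours. Could that supply most of the signal? A concentration of 100 µM commonly gives substantial tac induction, and this promoter is on a high-copy plasmid. Efflux in Pseudomonas may make the induction submaximal, but secretion need not rise in proportion to ExsA, and EGTA keeps the secretion pathway open. A reading of 80 against 100 is quite plausible with no memory at all.

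Next I consider ExsA made during the pulse. Four generations dilute it about sixteenfold, to roughly 6% of its starting level before any degradation. That sounds small, but it starts from overexpression, and PopB secreted early remains in the supernatant. The band therefore records the whole three hours, including the period when inherited ExsA was abundant. This could contribute, although continuing induction is the larger problem. The unpulsed culture controls for neither, because it never sees IPTG.

I would report no percentage as maintained by feedback. The pulsed cultures reach 79% of the background-corrected induced signal, most likely largely because they are still being induced. To test memory, I would wash the cells thoroughly, allow several generations of growth and collect newly secreted PopB in fresh medium. I would also run unpulsed cells in 100 µM IPTG, which I expect to approach the present pulsed value, and a pulsed strain lacking chromosomal exsA. Only persistence after washout beyond that strain's level could be credited to the loop.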